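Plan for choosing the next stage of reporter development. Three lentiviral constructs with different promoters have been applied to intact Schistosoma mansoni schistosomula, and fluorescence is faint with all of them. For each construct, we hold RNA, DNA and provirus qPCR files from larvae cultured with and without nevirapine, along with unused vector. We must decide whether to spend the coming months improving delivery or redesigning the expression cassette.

Provirus signal in intact schistosomula can be insensitive to antiretrovirals even when the vector has integrated. This includes nevirapine, which needs no activation. Subtracting the treated reading as background could therefore put delivery near zero for every construct and direct our effort at the wrong problem. We expect similar readings and will make no such subtraction.

We will repeat each exposure using DNase-treated vector, both active and heated to 65°C for two hours at the same dose. We will also sequence vector–genome junctions, looking for the terminal CA of the long terminal repeat joined directly to uniquely mapped worm DNA.

If heating removes the signal and those junctions are present, we will accept that integration occurs and measure reporter RNA to assess the cassette. Only a small minority of junctions may qualify, so total signal will not be read as intact provirus or proof of efficient delivery. If signal survives heating or junctions are missing, we will first investigate carryover, unintegrated DNA and delivery.

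Drug insensitivity has had little replication, so we will report our nevirapine ratios descriptively.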